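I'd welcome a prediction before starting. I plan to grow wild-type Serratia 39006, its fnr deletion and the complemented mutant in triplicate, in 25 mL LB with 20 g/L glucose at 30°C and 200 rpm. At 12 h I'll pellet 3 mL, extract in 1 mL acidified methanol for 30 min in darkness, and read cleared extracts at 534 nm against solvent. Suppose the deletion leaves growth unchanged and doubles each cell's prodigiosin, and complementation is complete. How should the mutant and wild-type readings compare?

Prodigiosin in acidified methanol absorbs strongly near 534 nm, and within the spectrophotometer's linear range the reading is proportional to the pigment extracted. That amount is the number of cells in the pellet multiplied by the pigment per cell, with the same threefold concentration from culture to extract applying to every sample.

Because you harvest a fixed 3 mL, it is reasonable to ask whether a higher reading could simply mean more cells. That would require the strains to reach different densities by 12 h, and the mutant would need about twice the biomass to produce a doubling that way. You have specified that growth is unchanged, so each pellet contains about the same number of cells. Dividing by culture density would divide every reading by essentially the same number and leave the ratios where they were.

The remaining steps treat the strains alike. They share the medium, aeration and harvest time, so any effect of glucose on overall pigment production is already part of the wild-type baseline. The acid holds the pigment in its red, protonated form, darkness limits fading, and clearing removes cell debris that would otherwise scatter light. Twice the pigment in the pellet should therefore give very nearly twice the absorbance in the extract, with any extract too dark to read directly diluted in the same solvent as usual.

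The deletion mutant should give about twice the wild-type A534, and the complemented strain should return to the wild-type value. For illustration, if wild type reads 0.30, expect about 0.60 for the mutant and 0.30 for the complemented strain, with ordinary scatter among the triplicates.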